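Stimulating human blood CD8+ T cells with PMA/ionomycin for 12 hours, with brefeldin A and monensin, lowers the fraction that stains for surface CD161. The usual stain before fixation therefore gives a lower CD161+ frequency than in unstimulated cells, and a cytokine producer that stains negative cannot be assumed to have started out negative.

Adding anti-CD161 after permeabilization gives more positive cells, including IL-17A and IFN-γ producers, although this rests on very little evidence. One possible explanation is that stimulation internalizes CD161. Alternatively, permeabilization could add nonspecific binding, or expose stored or newly trapped protein. It isn't established that the extra positives are the cells that lost surface signal.

So compare the two staining orders before relying on either. Split both stimulated and unstimulated cells from the same donor, and stain CD161 before fixation in one portion and after permeabilization in the other. Check viability and set gates with fluorescence-minus-one controls. These controls don't test antibody specificity, so also check that a normally CD161-negative population stays negative.

A workable procedure for the post-permeabilization stain is:

1. Surface-stain CD3 and CD8.
2. Fix and permeabilize with a Foxp3/transcription factor buffer set, then block Fc receptors.
3. Add anti-CD161 (clone DX12) and the cytokine antibodies. For the cytokines, 30 minutes at 4°C in the dark works.
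4. Wash twice in permeabilization buffer and acquire.

The gain in staining is known for fresh cells in treated HIV infection. Whether it holds in healthy donors, with shorter or peptide stimulation, or with other clones and buffers is open, so run the comparison in those cases too. Surface staining remains suitable for resting cells. Whichever order you use, measure IL-17A directly, since circulating CD161+ frequency is a poor guide to how many CD8+ T cells will make it after PMA/ionomycin.

Decide by comparing stimulated with unstimulated cells stained the same way. If surface CD161+ frequency holds after stimulation, keep the surface stain. If it falls, and staining after permeabilization restores signal and narrows the gap with clean negatives, use that order and report it as combined surface and intracellular CD161. If the negatives also rise or the gap is no smaller, measure CD161 before stimulation. If you need to know which cytokine producers originally expressed CD161, sort on it before stimulating.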